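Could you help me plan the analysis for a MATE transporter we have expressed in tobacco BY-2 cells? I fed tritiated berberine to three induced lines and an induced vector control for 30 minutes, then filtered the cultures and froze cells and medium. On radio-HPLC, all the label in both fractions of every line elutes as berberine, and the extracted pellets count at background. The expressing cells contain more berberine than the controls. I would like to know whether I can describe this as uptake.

You can use the ordinary comparison of berberine in cells and medium. That reading becomes unsafe when cells rapidly conjugate a substrate, as they do with many coumarins. An exporter can then empty a large, unmeasured glycoside store while the free compound goes up. In your samples all the label is still berberine and none remains in the pellets, so your measurement already covers the whole pool. You have no need for hydrolysis or glycoside standards.

I would proceed as follows.

1. Confirm from your records that cell density, dose and induction were the same across flasks, since more cells would hold more berberine regardless of the transporter.
2. Subtract background and correct the counts for quenching, which can differ between extracts and medium. Use a sample filtered immediately after dosing to estimate surface binding and trapped medium.
3. Convert to moles using the specific activity, and scale each aliquot to the whole incubation. Call the amount in cells C and the amount in medium M.
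4. Divide C + M by the amount supplied. Recovery should be high and similar across lines, because uneven losses to filters or plastic could resemble transport.
5. Work out C/(C + M) for each flask and compare each line with the vector control, treating separately grown cultures as replicates.
6. If the expressing lines keep a larger share and their medium is correspondingly depleted, report net uptake. If the two fractions do not balance, revisit recovery first.

Before calling the protein a plasma membrane importer, check where it sits, since loading the vacuole can also increase accumulation. Compare its enrichment in purified plasma membranes over microsomes with that of H⁺-ATPase. Provided the amounts balance, your reading that expression increases berberine uptake stands.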